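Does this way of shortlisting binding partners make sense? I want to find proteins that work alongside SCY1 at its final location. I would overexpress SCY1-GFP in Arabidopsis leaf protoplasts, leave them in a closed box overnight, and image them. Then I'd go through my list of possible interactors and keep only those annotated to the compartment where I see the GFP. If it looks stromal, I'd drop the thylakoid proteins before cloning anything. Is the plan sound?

An image records how far a protein has travelled, which may fall short of its destination. Overexpressed SCY1-GFP gets into chloroplasts in darkness and then stalls before thylakoid association. Your plan is unsound as written, because the closed box would lead you to discard the very candidates you want.

Put the freshly transfected cells in 1 ml of W5 and give them 12 hours of growth chamber light, timed to the donor plants' daytime. The fusion then overlaps almost entirely with chlorophyll. Run SSU-GFP alongside as a stromal comparison, mark the envelope with TIC20-mCherry, and separate GFP from chlorophyll by spectral unmixing.

Don't take the dark pattern as evidence that native SCY1 spends its nights in the stroma, since the stall might be a product of overexpression. Protein already made can move on in light, but the evidence for that is thin. Before treating the dark pool as a delivery intermediate, illuminate it for five hours with cycloheximide and see whether it moves.

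For your shortlist, use the illuminated cells and keep the thylakoid candidates.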